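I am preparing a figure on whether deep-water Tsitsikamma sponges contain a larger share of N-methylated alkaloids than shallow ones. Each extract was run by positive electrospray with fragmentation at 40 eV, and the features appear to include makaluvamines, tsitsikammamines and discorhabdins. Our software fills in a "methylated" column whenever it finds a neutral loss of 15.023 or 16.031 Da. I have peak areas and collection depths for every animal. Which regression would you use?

Replace that column with assignments based on precursor formulas and core fragments that both show an added CH₂ (14.0157 Da), or on N-methyl reference spectra. Even methyl-free pyrroloiminoquinones expel •CH₃ and CH₄, seemingly because their core rearranges, so your present column could turn a change in alkaloid composition into a false methylation trend.

After checking mass bias, work within each class. For makaluvamines, compare core ions at m/z 188.0818 and 202.0975. For tsitsikammamines, look for the fragment near 145.03 moving to about 159.05, although some analogues lack these markers. Discorhabdins have no established N-methyl marker, so leave them unassigned without a reference match. Do likewise wherever the extra carbon could equally belong to a side chain, O-methyl or S-methyl group.

These assignments remain putative and rest on limited evidence, so check them with methylated and methyl-free standards on your instrument.

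Then calculate each animal's methylated share of assigned signal within each class. Fit a fractional logistic regression against depth, and plot the unassigned share too, since it may also vary with depth.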